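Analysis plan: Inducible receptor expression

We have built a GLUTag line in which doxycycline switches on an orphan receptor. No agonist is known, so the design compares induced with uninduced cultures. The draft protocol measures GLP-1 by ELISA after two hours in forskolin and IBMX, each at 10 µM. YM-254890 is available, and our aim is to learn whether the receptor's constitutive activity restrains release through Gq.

The natural first move is to add YM-254890 to induced cultures and look for recovery of forskolin/IBMX-stimulated release. However, the inhibitor depresses that response by itself, even at 100 nM, so a real recovery could be cancelled out.

We will therefore begin with 300 nM phorbol 12-myristate 13-acetate (PMA), whose secretory response the inhibitor spares. Induced and uninduced cultures will receive vehicle or 100 nM inhibitor for 30 minutes, followed by buffer or PMA. Blockade will be verified against calcium flux from a known Gq-coupled receptor.

Two conditions must hold before analysis. The inhibitor must leave PMA-evoked release unchanged in uninduced cultures, and induction must measurably reduce release in vehicle. Constitutive inhibition can disappear under PMA. In that event we will pilot 50 mM KCl, a less established option, against the same conditions.

For each pretreatment, we will calculate 100 × (induced / uninduced stimulated secretion − 1) and show raw values alongside. Inhibition that weakens with YM-254890 across independent experiments will support Gq involvement. Any conclusion requiring forskolin/IBMX will remain provisional until confirmed genetically.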